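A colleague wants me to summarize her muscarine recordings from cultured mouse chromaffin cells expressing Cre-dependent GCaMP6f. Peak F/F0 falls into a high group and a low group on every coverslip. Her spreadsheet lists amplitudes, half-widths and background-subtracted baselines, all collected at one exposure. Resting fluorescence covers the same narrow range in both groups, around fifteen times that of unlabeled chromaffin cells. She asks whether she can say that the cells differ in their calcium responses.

Split amplitudes would make me suspect expression if the low group were barely visible at rest. That can happen with uneven labeling, as with TH-Cre, and the plausible explanation is that autofluorescence takes up most of the denominator and compresses the ratio.

Her baselines answer that concern. Both groups are equally bright, and unlabeled cells emit only about a fifteenth as much light. The indicator therefore supplies over nine tenths of F0 in each group. Whatever slight compression remains is shared and cannot produce the split.

So I'll use peak F/F0 in the ordinary way. I'll show the amplitude distribution, summarize peaks and half-widths for the two response groups, and give their proportions for each mouse so that cells are not mistaken for independent animals. There is no reason to regroup by brightness or change her driver.

I'll tell her that she can report differing calcium responses to muscarine. Whether that reflects receptors, calcium stores or something else is a physiological question for her next experiment.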